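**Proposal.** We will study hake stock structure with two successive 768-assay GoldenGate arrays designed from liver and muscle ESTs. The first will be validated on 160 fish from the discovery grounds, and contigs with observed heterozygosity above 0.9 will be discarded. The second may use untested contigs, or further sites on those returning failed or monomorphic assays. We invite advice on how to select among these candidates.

**Review.** Collapsed paralogues are the standard objection to EST markers, but the heterozygosity filter deals with the obvious ones.

The open selection rule matters because the candidates come in families built on common data. A setback predicts further setbacks to the extent that its cause is shared by the family. An obstacle peculiar to one member has little bearing on the others.

Each contig is such a family. Assay failure probably arises from something local, such as an intron interrupting an oligo site. Monomorphism probably arises from erroneous or unrepresentative reads, which can generate several apparent SNPs together. Excluding both classes would sacrifice good contigs, while admitting both equally would dilute the array.

The proposal should state that a monomorphic result carries over strongly to a contig's other sites, whereas a failure barely does. As provisional figures from a small evidence base, expect usable markers from a little over half of assays on untried or failed contigs, and about a third on monomorphic ones. Give the first two classes equal priority, avoiding the oligo sites that failed. Admit monomorphic contigs last, regardless of design score, and where their genes are essential, budget three assays per marker instead of two.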